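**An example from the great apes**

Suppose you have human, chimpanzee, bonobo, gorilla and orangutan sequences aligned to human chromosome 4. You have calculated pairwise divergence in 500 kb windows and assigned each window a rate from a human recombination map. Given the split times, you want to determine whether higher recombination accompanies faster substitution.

Analyze the interior separately, because fast-diverging, highly recombining ends can reverse the answer. After confirming that divergence curves upward at the ends, plot each pair's divergence–recombination covariance against split time, once for all windows and once for the middle half. Each slope estimates 2·Cov(substitution rate, recombination). The first series may rise while the second becomes increasingly negative. That indicates slower substitution in higher-recombination interior windows, suggesting purifying selection masked by the ends. Report both. Evidence is limited and mixed, so verify the sign with other cutoffs and chromosomes.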